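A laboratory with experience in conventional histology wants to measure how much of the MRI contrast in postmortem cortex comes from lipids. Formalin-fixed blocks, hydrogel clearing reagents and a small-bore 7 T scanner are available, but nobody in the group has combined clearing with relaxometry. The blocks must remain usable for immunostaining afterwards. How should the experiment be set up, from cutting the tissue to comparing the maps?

Scan the same blocks before and after delipidation, then again after shrinking them back, because clearing can triple their volume and dilute the remaining contrast. Use the embedded scan as baseline, although embedding changes relaxation little.

Cut adjacent pairs about 15 × 15 × 3 mm, including white matter, from at least three brains. Wash in PBS with azide for a week, since formalin shortens T2, then scan. Infuse with 4% acrylamide and 0.25% VA-044 for three days at 4 °C, degas, polymerise for three hours at 37 °C, wash and rescan. Clear one of each pair in 4% SDS in borate, pH 8.5, at 37 °C, allowing one to two months or longer. Keep its partner in equally warm buffer without SDS. Wash both in warm PBS with Triton, then plain PBS, for a week before rescanning.

Swelling persists in PBS, so equilibrate both in 47.5% 2,2′-thiodiethanol (TDE), confirm near-baseline volume, and rescan before staining. Some contrast may return, through shrinkage or TDE's own effects, so include a vial of medium in every session.

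Image in Fomblin at a fixed temperature and about 200 µm resolution, using inversion recovery for R1, multi-echo spin echo for R2 and multi-echo gradient echo for R2*.

Register the maps and compare cortical depth profiles. For each rate, report the fraction of white-minus-grey contrast lost beyond that in controls, in both PBS and TDE. Neither is a pure lipid fraction. Protein or iron loss can inflate both, so track volume and assay offcuts, confirming lipid removal too.

Pilot your antibodies on a spare cleared block first, and reserve an untreated slice for any that fail.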